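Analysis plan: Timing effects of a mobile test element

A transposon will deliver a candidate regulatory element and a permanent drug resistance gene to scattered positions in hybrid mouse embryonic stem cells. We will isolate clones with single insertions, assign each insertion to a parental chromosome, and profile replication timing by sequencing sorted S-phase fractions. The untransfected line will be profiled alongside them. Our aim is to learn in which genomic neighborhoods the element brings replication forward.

Every insertion reports the combined effect of the element and its marker. Because all clones share that marker, adding sites cannot average away its influence. The customary mouse PGK promoter can advance late chromatin unaided and could make a neighborhood look responsive.

The vector will therefore use human PGK, verified by sequencing, which rarely alters timing in either early or late regions when its transcript is short and terminated. Insertions pointing into long genes will be analyzed separately, because extended transcription from human PGK can advance timing.

For each 50-kb bin, we define D as log2(early/late) on the inserted chromosome minus that on its homolog. The outcome is D(clone) minus D(parent), tested per bin and averaged per domain across biological replicates.

Since occasional sites may respond even to human PGK, each claimed hit will require a marker-only insertion targeted to the same position. Very late controls will receive multi-fraction Repli-seq, as two fractions can conceal small shifts. Both lines will undergo allele-resolved nascent RNA sequencing. A shifted control or element-driven transcription will trigger marker removal and remeasurement.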